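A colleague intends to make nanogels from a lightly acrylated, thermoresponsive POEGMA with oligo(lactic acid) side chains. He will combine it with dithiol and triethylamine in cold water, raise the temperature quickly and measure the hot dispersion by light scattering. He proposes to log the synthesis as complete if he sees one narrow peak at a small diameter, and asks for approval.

Narrow peaks like that arise when POEGMA chains aggregate above their cloud point, whether or not they bond. His particles will dissolve once cooled.

He should instead dissolve polymer, dithiol and catalytic triethylamine together in THF, then drip this into three volumes of vigorously stirred, unsalted water at 70 °C. Two hours at that temperature, vented in a hood, gives similarly sized particles that survive cooling. Approve this revised plan, and log completion when the particles swell at 25 °C and shrink on reheating while a control lacking dithiol dissolves.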